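A number that responds to two things will flatter whichever group has more of the one I wasn't asking about. I met this twice in today's reading.

In calcium imaging, an estimate of how strongly neural activity propagates comes out too low when few neurons are followed in slow frames. Animals with more recorded cells can seem to have stronger propagation, even if their brains behave identically.

In tumour spheroids, total LysoTracker Deep Red fluorescence is easily taken for a stress signal. But the dye labels the living outer layers, so a large untreated spheroid outshines a small drugged one. In both cases, sheer quantity leaks into a score for something else.

Now for my own job.

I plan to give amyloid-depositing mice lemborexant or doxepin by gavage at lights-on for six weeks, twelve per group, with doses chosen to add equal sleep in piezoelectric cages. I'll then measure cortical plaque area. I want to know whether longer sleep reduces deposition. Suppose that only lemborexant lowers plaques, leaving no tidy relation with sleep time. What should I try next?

My matching rests on an indirect score, and the treatments may alter its ingredients separately. Whichever supplies more of the irrelevant ingredient will get undeserved credit. The cages look for stillness and regular breathing, so lying quietly awake is my equivalent of extra neurons or extra tissue. Doxepin, a sedating antihistamine, probably encourages it. I could end up chasing a sleep-independent mechanism when the lemborexant mice simply slept longer.

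Piezo overstates sleep particularly under doxepin, so equal piezo gains don't establish equal duration. Unlike neuron count, the nuisance can't be read from the data I'll have. Next I should record EEG/EMG alongside piezo under vehicle and both drugs, keeping my doses and dosing time. I'll compare the drugs on total and NREM sleep, separating light and dark phases, and adjust doses if they differ. Duration remains a candidate until the confidence interval excludes any gap that is substantial beside the gain.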